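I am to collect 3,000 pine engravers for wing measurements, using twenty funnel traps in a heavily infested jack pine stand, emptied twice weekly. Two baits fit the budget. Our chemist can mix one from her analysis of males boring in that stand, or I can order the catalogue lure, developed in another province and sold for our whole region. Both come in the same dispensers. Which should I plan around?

The obvious fear is that specimens will rot before I measure them, but twice-weekly emptying should take care of that.

What holds my attention is that one bait copies a signal from one population and is sold for use on others. Animals of the same species can differ from place to place in what they emit and answer. A borrowed signal may then work poorly while still drawing enough visitors that nobody questions it.

Here the catalogue lure is the borrowed signal, and my engravers may favour something else. If so, I would fall short of 3,000 and blame the weather or the stand. That is only a suspicion for these beetles, but there is a precedent. In New Brunswick, spruce beetles come about four to eleven times as readily to MCOL, seudenol and spruce terpenes as to the established Atlantic lure, which contains frontalin. The evidence is thin, but the probable reason is that the frontalin-free blend is closer to what they produce.

I will therefore plan around our chemist's mix, and confirm the choice early in the flight. If her profile has little of the best-known component, I will have her prepare versions with and without it. These will go against the catalogue lure in ten randomized blocks, borrowing extra traps if necessary, with at least 15 m between traps and identical host odours throughout. Whichever catches the most identified engravers will bait the main collection.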